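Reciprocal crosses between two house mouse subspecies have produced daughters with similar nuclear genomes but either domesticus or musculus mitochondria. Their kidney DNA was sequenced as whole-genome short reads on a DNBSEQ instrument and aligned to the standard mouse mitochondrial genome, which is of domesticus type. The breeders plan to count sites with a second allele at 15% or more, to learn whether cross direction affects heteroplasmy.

Suppose a site yields M mitochondrial reads and N reads from nuclear copies carrying another base. If alignment retains proportions r and s respectively, that base's fraction is sN/(rM + sN).

Local divergence from the reference can lower r, pushing this fraction past 15%. Extra depth scales M and N together and cancels. Daughters of musculus mothers may therefore score higher artificially.

To restore r, remap those daughters to a musculus mitochondrial reference before counting or filtering. This mechanism is plausible but untested, so map both crosses to both references and check whether each scores lower on its own.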